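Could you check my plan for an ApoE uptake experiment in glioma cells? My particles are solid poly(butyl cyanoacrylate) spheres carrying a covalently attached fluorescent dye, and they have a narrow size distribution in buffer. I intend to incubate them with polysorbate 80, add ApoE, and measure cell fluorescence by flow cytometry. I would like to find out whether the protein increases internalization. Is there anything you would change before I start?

Your coating order is appropriate. Polysorbate 80 becomes a concern when the carrier is an electrostatic complex of siRNA and a polycation, where it can abolish uptake despite normal size and charge. You have solid polymer spheres, for which the precoat is a well-established way to anchor ApoE, so go ahead.

1. Incubate the spheres with polysorbate 80 under your usual conditions, then add ApoE.
2. Remove unbound material and check that the particles redisperse without aggregating.
3. Confirm adsorption by running washed particles on SDS-PAGE next to an ApoE standard.
4. Dose cells with equal amounts of bare spheres, spheres with surfactant only, and spheres with both coatings. Keep untreated cells for background.
5. Wash the cells, quench external fluorescence if your dye allows it, and measure the live population.

The difference between the surfactant-only and fully coated groups tells you what ApoE contributes. If you also want to attribute that difference to lipoprotein receptors, add a competition arm with receptor-associated protein.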